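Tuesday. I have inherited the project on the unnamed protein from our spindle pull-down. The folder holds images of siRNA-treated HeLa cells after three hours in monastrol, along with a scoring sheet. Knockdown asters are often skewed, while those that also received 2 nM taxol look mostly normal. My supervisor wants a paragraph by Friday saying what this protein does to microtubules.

My instinct is to write that it slows growth, since taxol compensates for its absence. But depleting a protein that favours assembly can produce rescuable skew too. Friday's paragraph can only claim a part in spindle microtubule dynamics.

To go further, I need spindle recovery after cold treatment, with a baseline before rewarming, and polymerisation assays using recombinant protein. Sluggish recovery in knockdowns together with extra filaments in the tube would overturn my instinct.

The precedent is thin and other labs' findings conflict, so I will run both before believing either interpretation.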